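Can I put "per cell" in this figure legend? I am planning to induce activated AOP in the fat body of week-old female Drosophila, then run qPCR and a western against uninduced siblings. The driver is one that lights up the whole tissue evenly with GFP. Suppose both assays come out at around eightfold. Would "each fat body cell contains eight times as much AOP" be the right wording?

Best answer: Stain for AOP before you write that. In this tissue, even GFP and strong bulk induction coexist with strong nuclear AOP in only about one cell in four. Both of your assays pool the cells, so eightfold could describe hardly any of them.

Immunostain several matched flies per condition, find all nuclei with DAPI, and count the fraction brighter than the uninduced range. Use the western ratio per cell if the whole distribution moves together. Otherwise, write "eightfold averaged over the tissue" and give the responding fraction.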